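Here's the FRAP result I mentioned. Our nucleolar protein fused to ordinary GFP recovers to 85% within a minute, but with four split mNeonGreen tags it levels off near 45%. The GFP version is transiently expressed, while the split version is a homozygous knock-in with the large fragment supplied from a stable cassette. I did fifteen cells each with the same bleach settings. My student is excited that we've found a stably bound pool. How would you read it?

I wouldn't call it a stable pool yet, because both expression level and tag changed. Overexpression could saturate real binding sites and hide that pool, but the four-copy array could itself cause retention. Native mNeonGreen3A repeats probably stick together through hydrophobic residues, though whether that affects FRAP is uncertain. The dimmer knock-in is also more vulnerable to background errors and acquisition bleaching.

First, reanalyze with background subtraction and whole-nucleus normalization, which corrects for fluorescence lost to bleaching. Then follow recovery for five to ten minutes, since slow exchange can resemble a plateau.

The quickest biological test is to overexpress untagged protein in the knock-in, with a red transfection marker. Recovery rising toward 85% would support saturable binding. The more decisive control is a single-copy tag or monomeric GFP at the same endogenous terminus. If that also plateaus near 45%, your student has a good case. If it recovers to 85%, blame the array. If you then still need repeats and yours end in Asp-Met-Met, try replacing that tail with one or two aspartates, and recheck array brightness and recovery.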